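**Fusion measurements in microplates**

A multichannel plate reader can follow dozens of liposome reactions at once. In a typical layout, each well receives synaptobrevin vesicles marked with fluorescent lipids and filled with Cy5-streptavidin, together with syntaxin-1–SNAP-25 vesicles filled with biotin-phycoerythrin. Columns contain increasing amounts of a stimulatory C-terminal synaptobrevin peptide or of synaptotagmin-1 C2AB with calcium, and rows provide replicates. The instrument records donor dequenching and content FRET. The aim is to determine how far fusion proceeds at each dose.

Additional wells improve precision, but all share one labeling choice. With either stimulator, lipid and content amplitudes can be far lower when the probes trade places. This behavior belongs to the reaction mixture, so it matters in plates as much as in cuvettes. Half the plate should carry the reversed labeling.

**Prepare two pairs.** In the first, give synaptobrevin vesicles Cy5-streptavidin and 1.5 mol% each of Marina Blue-PE and NBD-PE, and give their partners biotin-phycoerythrin. In the second, exchange these assignments. Load content probes at 4 µM and reconstitute at 1:600 protein:lipid.

**Establish equivalence.** Compare size, protein incorporation, lipid concentration and probe spectra, both intact and in detergent. Unmatched batches make any difference uninterpretable.

**Fill the plate.** Place the pairs in neighboring wells at every dose, with 0.25 mM lipid per population and 5 µM external unlabeled streptavidin. Leave that competitor out of wells used for the content detergent maximum. Where possible, add reference wells containing Munc18-1, Munc13-1, NSF and αSNAP, in which the pairs should nearly coincide. Repeat with independent reconstitutions.

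**Calibrate the lipid channel.** For each membrane type, measure E = 1 − F/F₀ over several dye densities, where F is donor emission before detergent and F₀ is emission afterward, corrected for dilution. One fusion round between equal-sized vesicles at initial density x produces a normalized rise above baseline of [E(x) − E(x/2)]/E(x), roughly 15–20% at 1.5 mol%.

**Calibrate the content channel.** Titrate in both directions. Added Cy5-streptavidin levels off around equimolarity, whereas added phycoerythrin can keep increasing the response at fourfold excess.

**Plot two dose curves.** Where they diverge beyond variation among preparations, neither curve nor their mean can be reported as fusion extent. Lipid transfer and unequal participation are possible, unproven causes. Agreement supports fusion when backed by content mixing and calibration. Content evidence covers only this probe pair with neuronal SNAREs, and membrane-anchored synaptotagmin is untested, so each new system needs its own comparison.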